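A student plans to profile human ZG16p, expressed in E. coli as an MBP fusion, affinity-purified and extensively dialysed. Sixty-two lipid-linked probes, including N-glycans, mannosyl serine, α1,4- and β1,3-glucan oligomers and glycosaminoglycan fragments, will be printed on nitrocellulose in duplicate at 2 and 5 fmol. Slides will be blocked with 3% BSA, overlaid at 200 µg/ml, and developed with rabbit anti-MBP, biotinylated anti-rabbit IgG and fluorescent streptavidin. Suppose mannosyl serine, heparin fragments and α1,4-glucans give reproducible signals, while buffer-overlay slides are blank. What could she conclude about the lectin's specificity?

The component I would look at hardest is the tag. MBP is itself a carbohydrate-binding protein, recognising maltose and longer α1,4-glucans with roughly micromolar affinity. Extensive dialysis removes the maltose normally used for elution, freeing that site. At 200 µg/ml, her fusion is roughly 3 µM, and clustered probes and antibody bridging will help retain it. MBP alone could therefore give the entire α1,4-glucan signal. Buffer overlays cannot reveal this, because they omit the tag along with the lectin.

Heparin could also attract protein simply through charge. MBP is acidic and an unlikely source of that binding, so it probably belongs to ZG16p, although sequence selectivity would need comparison with similarly sulfated probes. Mannosyl serine is not an expected MBP ligand.

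She can reasonably conclude that ZG16p probably recognises mannosyl serine and heparin fragments, but she should not assign it α1,4-glucan specificity. Have her run MBP alone at the same molarity, and the fusion with about 10 mM maltose. I expect MBP to reproduce the glucan spots, and maltose to remove them while largely sparing the others. Any residual glucan binding should be confirmed with ZG16p lacking MBP.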